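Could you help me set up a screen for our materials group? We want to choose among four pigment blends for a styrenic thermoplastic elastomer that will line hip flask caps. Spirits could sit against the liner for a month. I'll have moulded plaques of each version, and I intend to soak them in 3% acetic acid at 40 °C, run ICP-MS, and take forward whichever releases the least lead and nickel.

Screen all four versions in 50% ethanol as well as the acid. With this class of elastomer, lead can be barely measurable in acid and over a hundred times higher in ethanol, so your apparent winner could be a failing material. Other formulations release more into acid, which means you need both.

1. For each blend, put two pieces in each liquid, in separate polypropylene tubes. Cover them with 2 mL per cm², edges included, and run plaque-free blanks of both liquids throughout.
2. Keep them at 40 °C for ten days. Lead that cannot be quantified in ethanol after one day can still fail after ten.
3. Spike the recovered liquids with ruthenium, then dilute tenfold in 3.5% nitric acid containing 200 μg/L gold. Sonicate the ethanol samples for 90 minutes at 70 °C and top them back up with 3.5% nitric acid before ICP-MS.
4. Track down any raised blank or disagreement between duplicates, and repeat that test.

Rank the blends on each metal's higher result, and advance the best one that meets your limits.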